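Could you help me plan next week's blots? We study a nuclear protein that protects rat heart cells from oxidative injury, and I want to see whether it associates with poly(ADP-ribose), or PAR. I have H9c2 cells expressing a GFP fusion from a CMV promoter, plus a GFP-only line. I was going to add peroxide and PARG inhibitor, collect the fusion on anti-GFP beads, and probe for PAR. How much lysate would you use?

Before scaling the lysate, find out whether it will contain PAR. Overproducing a protective protein may suppress polymer formation, leaving even a good binder with nothing to carry down. This happens with CHD6 despite PARG inhibition, but it needs measuring for yours.

Give both lines 5 µM PARG inhibitor, with or without 1 mM peroxide, for an hour, then blot whole lysates for PAR. Comparable induction means your plan is reasonable.

If the fusion line barely responds, switch to beads carrying PAR. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR for 30 minutes at 4°C, quench with 80 µM biotin for 15 minutes, and wash twice. Lyse untreated cells with protease, PARP and PARG inhibitors. Rotate 2 mg of extract with 5 µL of packed beads for two hours at 4°C, wash, elute in hot SDS buffer, and detect GFP.

Your fusion should stay off biotin-only beads, and GFP should bind neither kind. Trust a negative only if a known binder such as GFP-CHD4 is captured. A positive could still involve a bridging protein.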